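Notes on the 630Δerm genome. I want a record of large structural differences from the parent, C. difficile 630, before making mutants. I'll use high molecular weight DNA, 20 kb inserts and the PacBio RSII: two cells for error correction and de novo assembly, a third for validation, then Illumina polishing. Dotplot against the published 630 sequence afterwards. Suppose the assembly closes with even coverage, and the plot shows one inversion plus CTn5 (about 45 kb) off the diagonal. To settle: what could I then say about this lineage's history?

Each preparation step could in principle alter the apparent structure. Growth for DNA extraction allows CTn5 to excise and invertible segments to flip, while colony picking can fix a rare variant. Minority forms would not displace the consensus, though, and mixtures would leave conflicting junction reads. The assembly should describe the predominant genome of the culture sampled.

Extraction and shearing break DNA, size selection discards small molecules, and adapter ligation occasionally joins unrelated fragments. These steps could lose a small plasmid or create isolated chimeras, but a false relocation would require many independent reads sharing the same wrong junction. Although 20 kb inserts cannot span CTn5, they can readily link each end to unique flanking sequence and cross the vacated site. The third cell can check those joins and the inversion boundaries. Illumina polishing mainly corrects bases and small indels.

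The remaining possibility is that the published 630 sequence has CTn5 in the wrong place. That would require incorrect joins at both ends of a 45 kb element in a finished genome. Related conjugative transposons offer some scope for confusion, but real movement of an element equipped to excise and integrate is much likelier. Reference error is somewhat more credible for the inversion if its ends lie in long repeats. Junction PCR on 630 DNA would check both.

The supported conclusion is that this 630Δerm stock differs from sequenced 630 by an inversion and a relocation of CTn5, most likely through excision and reintegration if the original site is empty. The lineage is therefore structurally distinct beyond its erythromycin resistance deletion. The serial passage used to derive it is a plausible occasion, but two endpoints cannot establish the timing, order or selective value of the changes, or which branch changed. Dating them requires archived parental and independently held 630Δerm stocks. The new assembly should serve as the reference for the mutants.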